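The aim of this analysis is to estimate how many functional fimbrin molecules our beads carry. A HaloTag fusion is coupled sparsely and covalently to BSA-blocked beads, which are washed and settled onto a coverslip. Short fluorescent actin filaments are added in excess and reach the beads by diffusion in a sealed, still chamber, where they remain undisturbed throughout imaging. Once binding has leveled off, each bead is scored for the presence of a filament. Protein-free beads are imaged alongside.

In force assays, a bead can bind once and never again, probably because load strips adsorbed protein from the blocking layer. That calls for ligand-free beads incubated with the full fusion, and for repeated binding before a bead counts. Here nothing pulls on the filaments, so there is no load to strip a molecule away, and functional fimbrin belongs in the count however it is attached.

We will therefore score every filament-bearing bead as positive, correct for the protein-free background to obtain the fraction f, and report mean functional occupancy as λ = −ln(1 − f).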